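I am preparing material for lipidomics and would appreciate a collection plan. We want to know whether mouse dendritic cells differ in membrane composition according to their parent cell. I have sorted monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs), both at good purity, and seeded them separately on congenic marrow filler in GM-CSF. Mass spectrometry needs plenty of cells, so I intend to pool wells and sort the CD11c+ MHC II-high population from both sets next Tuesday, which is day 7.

Tuesday suits only the MDP plates. Their dendritic cells (DCs) peak by about then, whereas GMP-derived DCs peak after the second week. Although GMPs are committed progenitors, they appear to pass through several intermediate stages first.

Keep the GMP plates for three weeks, exchanging half the GM-CSF medium every three to four days, and pencil in days 16–21 for collection. Only one laboratory's experiments support that window, so check spare wells on days 7, 14, 17 and 21. Multiply the live count by the donor fraction and by the DC fraction among donor cells to find the best yield.

Recover loose cells by gentle pipetting and sort live, donor-marked CD11c+ MHC II-high cells. The late GMP product should be mainly CD32b-positive.

Keep some MDP wells for the same late harvest, accepting a lower yield. Comparing each lineage only at its peak would mix ancestry with culture age. By day 21, MDP-derived DCs also express CD32b and closely resemble GMP-derived DCs transcriptionally, so retain the congenic marker and use age-matched samples to interpret lipid differences.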